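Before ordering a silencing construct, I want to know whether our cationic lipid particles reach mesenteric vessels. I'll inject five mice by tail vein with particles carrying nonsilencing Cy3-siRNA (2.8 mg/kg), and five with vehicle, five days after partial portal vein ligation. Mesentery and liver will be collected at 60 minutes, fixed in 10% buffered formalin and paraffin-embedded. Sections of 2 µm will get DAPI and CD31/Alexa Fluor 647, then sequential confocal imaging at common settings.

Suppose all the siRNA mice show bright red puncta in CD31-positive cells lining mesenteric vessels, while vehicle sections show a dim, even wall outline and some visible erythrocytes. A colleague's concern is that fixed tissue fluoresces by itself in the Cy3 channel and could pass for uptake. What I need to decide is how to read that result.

Formalin-fixed tissue does fluoresce in the Cy3 channel, particularly elastic fibres, collagen and erythrocytes. For that to explain the result, though, it would have to produce bright endothelial puncta in all five siRNA mice and none of the five vehicle mice. Both groups share the ligation, fixation, embedding, staining and imaging settings, so the vehicle sections already show what autofluorescence contributes: a dim, even wall outline and some red cells. The treated signal differs in both brightness and pattern.

Granular pigment such as lipofuscin can look punctate, but it would appear in both groups and would not accumulate within 60 minutes of an injection. Bleed-through from the CD31 stain would also be shared, and sequential acquisition makes it negligible. With 2 µm sections and confocal imaging, there is little overlying tissue to confuse the location, and erythrocytes can be recognized by their size, shape and position in the lumen.

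Puncta in CD31-positive cells are also what I would expect an hour after cationic particles bind the endothelium and begin entering endosomes. Whether enough siRNA reaches the cytosol to silence a gene is the question for the next experiment.

Autofluorescence does not account for this pattern. I'll read it as delivery of Cy3-siRNA to the mesenteric endothelium in ligated mice and order the silencing construct.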